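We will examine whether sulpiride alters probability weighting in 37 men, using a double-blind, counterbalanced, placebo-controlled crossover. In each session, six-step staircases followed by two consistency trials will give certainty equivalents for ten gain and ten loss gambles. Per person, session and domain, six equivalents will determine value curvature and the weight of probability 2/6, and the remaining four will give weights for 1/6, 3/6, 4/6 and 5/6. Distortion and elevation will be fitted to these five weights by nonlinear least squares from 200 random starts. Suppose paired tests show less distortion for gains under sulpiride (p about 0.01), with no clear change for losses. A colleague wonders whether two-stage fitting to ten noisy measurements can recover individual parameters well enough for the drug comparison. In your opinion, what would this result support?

Let's draw the chain: six equivalents give us curvature and one weight, that curvature converts four more equivalents into weights, and five weights give us distortion and elevation. An error in curvature therefore reaches every weight, and individual estimates will be noisy. The 200 starts protect us against local minima, but not against that noise.

Now we ask what it would take to manufacture a drug effect. We use the same gambles and fitting in both sessions, with order counterbalanced. Stable fitting bias largely cancels in the paired differences, while random error widens their spread, which the test already takes into account. Poor recovery would thus mainly cost us power. A curvature error also pushes all five weights in the same direction, so it tends to affect elevation more than the slope that defines distortion.

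We would need an error that changes with treatment, such as sulpiride making responses more erratic. That would have to be substantial, and random staircase choices tend to pull equivalents towards the middle, flattening the curve and increasing distortion. We see the opposite, and the consistency trials let us check for a difference between sessions.

So we can take the result as reasonable evidence that sulpiride reduces probability distortion for gains on average in these men. Our colleague's concern limits what we can say about any individual's parameters, but is unlikely to explain the paired effect. For losses we have no clear evidence of change, and calling the effect gain-specific would require a direct drug-by-domain comparison.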